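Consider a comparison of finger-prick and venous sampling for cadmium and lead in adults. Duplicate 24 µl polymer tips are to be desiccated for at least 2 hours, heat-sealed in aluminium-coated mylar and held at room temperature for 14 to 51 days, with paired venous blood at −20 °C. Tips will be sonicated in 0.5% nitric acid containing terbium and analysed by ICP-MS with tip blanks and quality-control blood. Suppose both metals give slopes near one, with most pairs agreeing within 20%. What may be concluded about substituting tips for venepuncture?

The reference method was built around liquid venous blood, so it relies on a known volume, a representative share of red cells, complete release of the metals and little contact with skin. I'd ask whether your dried finger-prick samples keep those properties.

Both metals reside mainly in red cells, so dilution with tissue fluid or incomplete extraction from the dried tip would make results low. Absorptive tips take up a nearly fixed volume, avoiding much of the haematocrit-dependent spreading seen on paper, and dilute nitric acid releases both metals well. Terbium added in the extractant cannot reveal metal left in the tip, but your paired venous samples can. A substantial loss would pull the slopes below one, and you don't see that.

Contamination from skin or polymer matters more in such a small sample. At 10 µg/L, a tip holds only 0.24 ng of lead, and at 0.3 µg/L it holds about 7 pg of cadmium. Blanks cover the polymer, while the pairing covers the skin. Widespread contamination would produce an offset or high outliers, so close agreement in most pairs argues against it, although cadmium will probably be least precise at the bottom of the range.

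Room-temperature storage is a small concern. Cadmium and lead are not volatile under these conditions, and degradation of their binding proteins doesn't change the total that ICP-MS measures. Your comparison already includes any effect of 14 to 51 days in the pouch.

You can reasonably conclude that these tips substitute for venepuncture in adult cadmium and lead biomonitoring, over the concentrations and storage times tested, wherever differences of about 20% are acceptable. Report the intercepts, limits of agreement and quantification limits with the slopes. Unsupervised collection or heavily contaminated workplaces would need their own check, and an elevated result that triggers clinical or occupational action should still be confirmed venously.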